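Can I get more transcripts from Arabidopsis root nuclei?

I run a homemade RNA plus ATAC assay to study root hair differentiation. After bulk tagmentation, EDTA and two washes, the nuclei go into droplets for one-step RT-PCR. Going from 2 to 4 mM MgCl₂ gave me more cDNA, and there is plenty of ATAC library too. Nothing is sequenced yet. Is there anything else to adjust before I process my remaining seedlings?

Best answer: Plenty of library can include plenty of background. Expect that extra magnesium to reduce your fraction of reads in peaks (FRiP). Some Tn5 probably survives washing, regains activity and attacks DNA exposed when nuclei lyse. Leftover adapters can prime unwanted products as well.

Stay at 4 mM, but supplement the mix before making droplets. You want final concentrations of 1 µM decoy, meaning a DNA duplex your primers cannot amplify, and 0.5 µM blocker, an oligo complementary to the Tn5 adapter with a nonextendable 3′ end. The first soaks up enzyme and the second ties up adapters. FRiP should return to roughly its old level while you keep the extra RNA. Begin with 90 minutes of RT at 42°C, and gap-fill before denaturing.

The mechanism is mostly inferred, and mouse results may not transfer to roots. Spend one batch of nuclei on five conditions: 2 mM, then 4 mM with nothing, decoy, blocker or both. Downsample equally, compare FRiP and RNA UMIs per nucleus, and make sure barcoding still works with the blocker present.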